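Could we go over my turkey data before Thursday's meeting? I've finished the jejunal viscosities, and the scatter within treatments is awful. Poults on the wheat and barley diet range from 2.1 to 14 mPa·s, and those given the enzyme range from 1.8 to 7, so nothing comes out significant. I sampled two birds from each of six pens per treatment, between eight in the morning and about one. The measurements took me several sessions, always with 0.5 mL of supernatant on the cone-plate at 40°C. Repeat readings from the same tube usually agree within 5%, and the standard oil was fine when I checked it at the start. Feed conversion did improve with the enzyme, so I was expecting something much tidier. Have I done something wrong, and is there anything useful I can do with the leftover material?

I doubt you've done anything wrong. That spread is common on wheat and barley, and enzymes typically trim the high values, as yours seems to have done. Your repeats and oil check argue against an instrument problem.

Before Thursday, I'd do the following:

- Log-transform the readings, since scatter usually grows with the mean, then average the two birds per pen. Compare the six pens per treatment and report the ratio of geometric means with its confidence interval.
- Plot values against sampling time, because recent eating and drinking affect viscosity. Include time as a covariate if treatments were spread across the morning.
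- Plot them against measurement session and storage time, and recheck the oil. A session shift suggests handling or drift, which you can adjust for if each session included both treatments.

Rerunning every tube won't remove differences between birds. Keep the leftovers frozen and thaw them cold, since the enzyme can keep working. If you have whole digesta, dry matter will show whether the high readings came from drier contents. Supernatants could go for size exclusion chromatography to look for polymer breakdown.

If you measured thawed samples, freezing may have hidden the barley beta-glucan's contribution, probably by taking it out of solution. To check, read a few supernatants from both treatments before and after heating (sealed, 80°C for 10 minutes, then cooled to 40°C). Report both readings, since heated values may not match those in the bird.

If the difference stays uncertain, report improved feed conversion with an inconclusive viscosity result, which doesn't mean there was no effect. Next time, sample four birds per pen within about two hours, alternating treatments and keeping feed available, and measure the samples fresh.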